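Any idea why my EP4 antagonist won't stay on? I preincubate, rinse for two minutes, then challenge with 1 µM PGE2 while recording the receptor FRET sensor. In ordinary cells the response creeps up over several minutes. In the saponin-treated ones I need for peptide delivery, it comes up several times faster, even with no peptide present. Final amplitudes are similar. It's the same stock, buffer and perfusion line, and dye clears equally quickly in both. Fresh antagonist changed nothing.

My best bet is that the antagonist really does come off faster. EP4 can lose affinity for both agonists and antagonists once the membrane is disrupted, for unknown reasons. This may not hold in every setup, so check it in yours.

First run PGE2 without antagonist in both preparations. If the speed difference persists, you are at least partly measuring activation kinetics. If both are fast, work through these:

1. Run PGE2 curves in both preparations, alone and with three antagonist concentrations kept present. A lower pKB by Schild analysis after saponin confirms weaker binding.

2. Intact cells may also store lipophilic antagonist that seeps back and rebinds. Dye clearance only reports on the bath. Preincubate with the lowest concentration that blocks, and rinse with and without 0.1% fatty acid-free BSA as a sink. Remove the BSA before challenging, since it also binds PGE2. Faster recovery in intact cells supports retention. So does faster recovery with 10 µM PGE2, because simple dissociation shouldn't depend on agonist concentration.

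3. Saponin drains GTP and binds cholesterol, so you could try 100 µM GTP or 10 µM GTPγS, less saponin for less time, or alpha-toxin if your peptide fits its pores. I wouldn't count on a rescue, since the affinity loss can persist with GTP and without detergent. Lost membrane potential is unlikely, as depolarization tends to raise prostanoid affinity.

I'd start with the Schild curves, then BSA, comparing half-times normalized to each cell's final response.

For the peptide experiments, if you just need sustained block, keep the antagonist in the rinse and challenge solutions, allowing for perhaps tenfold more. Use PGE2 around its EC80 measured in permeabilized cells, which may be five to ten times the intact value. If you need dissociation rates, compare peptide with a scrambled control in identically permeabilized cells, and report the rates as specific to that preparation.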